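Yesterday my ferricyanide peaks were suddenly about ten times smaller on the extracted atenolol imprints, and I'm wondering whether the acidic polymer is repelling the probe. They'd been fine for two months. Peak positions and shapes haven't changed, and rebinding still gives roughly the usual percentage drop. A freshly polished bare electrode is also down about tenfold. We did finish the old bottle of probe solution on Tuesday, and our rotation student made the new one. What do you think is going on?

My bet is that the new probe solution is about ten times too dilute. The bare electrode dropped too, which rules out polymer repulsion, and the usual percentage response suggests your imprints are fine.

Make a fresh batch yourself and compare the two on the bare electrode. For 5 mM potassium ferricyanide, you need 165 mg per 100 mL of your usual electrolyte. If the current returns, go through the weighing and dilution with the student. Their bottle will probably look paler yellow, too.

If both solutions read low, check for a changed current range, gain or electrode area setting. A 10 kΩ resistor should pass 10 µA at 0.1 V.

Once it's fixed, rerun yesterday's measurements rather than rescaling them.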